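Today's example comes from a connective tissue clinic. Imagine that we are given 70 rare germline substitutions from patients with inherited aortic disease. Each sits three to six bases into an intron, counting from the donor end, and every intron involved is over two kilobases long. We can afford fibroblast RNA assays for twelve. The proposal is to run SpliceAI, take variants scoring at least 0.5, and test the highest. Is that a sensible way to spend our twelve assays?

Yes, it is. There is a class of intronic variant for which this filter fails badly, so let us recall which one. In human germline screens, a SpliceAI cutoff of 0.5 or a CADD cutoff of 20 throws away most known pathogenic branchpoint variants. Even a SpliceAI score of zero does not clear such a variant. When a list includes them, we select them separately by overlap with mapped branchpoints, looking 3–100 nucleotides upstream of the acceptor.

Now draw one of our introns, with the donor on the left and the acceptor on the right. All 70 substitutions fall within six bases of the left end. The branchpoint region is near the right end, roughly two thousand bases away or more. Our variants alter the donor site, and the trouble with branchpoints gives us no reason to distrust SpliceAI there. Recognizing a weakened donor is one of its ordinary jobs.

So we follow the usual procedure. First, we take the quality-checked calls and run SpliceAI with the matching genome build and gene annotation. Second, we record the largest of the four delta scores for each variant and retain those reaching 0.5. Third, we sort the retained variants from highest to lowest and note what is predicted for each, such as loss of the natural donor or gain of another nearby. Fourth, we design primers in the flanking exons so that normal and altered products can be told apart. Finally, we run RT-PCR on patient and control fibroblast RNA and sequence the products to see which junctions are used.

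The clinic should go ahead as proposed, applying the 0.5 cutoff and giving its assays to the twelve highest scorers that pass.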